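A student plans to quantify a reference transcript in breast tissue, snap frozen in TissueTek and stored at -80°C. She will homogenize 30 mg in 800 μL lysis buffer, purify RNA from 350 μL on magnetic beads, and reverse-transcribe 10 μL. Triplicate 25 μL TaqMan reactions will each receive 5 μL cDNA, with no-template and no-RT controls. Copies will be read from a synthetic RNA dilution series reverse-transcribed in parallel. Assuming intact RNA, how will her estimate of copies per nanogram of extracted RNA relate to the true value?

Her estimate should be close to the true value, within ordinary pipetting, RNA measurement and calibration error.

Using only 350 μL of the 800 μL lysate reduces the total yield, but removes target and total RNA in the same proportion, leaving copies per nanogram unchanged. She simply needs to divide by the RNA mass corresponding to the copies she reports. If the standards are expressed as copies per reverse transcription, that is the mass in her 10 μL input.

Incomplete reverse transcription would cause an underestimate against a DNA standard. Her standards are RNA processed in parallel, so they undergo approximately the same conversion loss and the same 5 μL sampling, and these factors cancel.

Could the TissueTek inhibit the enzymes in the samples alone? It would have to reach the reactions in appreciable amounts, but its water-soluble polymers are diluted during lysis and largely removed in the bead washes, so meaningful bias is unlikely. With clean no-template and no-RT controls and values within the standard curve, she can report the result without further correction.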